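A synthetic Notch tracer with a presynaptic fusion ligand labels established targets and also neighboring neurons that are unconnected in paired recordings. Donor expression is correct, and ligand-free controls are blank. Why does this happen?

The likeliest reason is that synthetic Notch detects membrane contact, whether or not there is a working synapse. A presynaptic fusion enriches the ligand at terminals but does not confine it there. Your blank controls show that labeling needs ligand, but not where or when the cells met it.

There are three explanations worth separating, in this order.

1. Ligand is reaching nonsynaptic membrane. Even with convincing active zone enrichment, residual ligand on axon shafts and bouton edges can activate neighbors, so staining cannot establish specificity. Choose the targeting domain by whether it spares known non-partners. In flies, try synaptobrevin or syndecan fusions, since neurexin, syntaxin, Dpr10 and DIP-gamma fusions can label unconnected cells. Results vary between labs and may not transfer to other circuits or species, so check each construct against your unconnected neighbors. A weaker promoter, a lower dose or a postsynaptically targeted receptor can also help.
2. The label records earlier contacts. Stable reporters outlast pruned synapses, and recombinase readouts preserve even brief encounters permanently. Induce the ligand only after the circuit matures, and use a destabilized reporter. Loss of the extra cells with adult induction at a matched ligand level supports this explanation.
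3. The recordings miss real connections. A pair tests one donor, whereas the tracer reports on all of them, and slicing cuts axons. Stimulate the whole donor population optogenetically while recording from labeled neighbors, using TTX and 4-AP to isolate direct input. At mammalian glutamatergic synapses, also hold at +40 mV to reveal silent synapses.

I would do the population stimulation first, with established targets as positive controls and unlabeled neighbors for comparison, because it tells you whether there are false positives to fix. If the neighbors remain unresponsive, compare fusions for one that labels them no more than your ligand-free controls do. You can also shorten the ligand induction in steps and choose the shortest exposure that still labels known targets. Measure native fluorescence at fixed settings, since antibody amplification can make weak incidental labeling look convincing.

If no fusion or exposure separates the two groups, treat the tracer as a screen for contacting cells, and confirm the important candidates by physiology or electron microscopy.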